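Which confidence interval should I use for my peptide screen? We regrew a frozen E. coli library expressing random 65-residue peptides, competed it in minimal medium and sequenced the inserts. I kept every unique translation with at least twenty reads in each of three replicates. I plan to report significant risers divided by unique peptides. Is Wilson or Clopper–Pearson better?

"Every unique translation" is what catches my eye. Regrowth can produce variants one residue apart, which meet your twenty-read rule in all three replicates. One such family can constitute a fifth of a dataset, and both intervals assume independence.

Compute pairwise edit distances and cluster by single linkage, picking a threshold within a range that gives unchanged groups. Score each family by its best-measured member, the one with the lowest standard error. Then use Wilson on rising families out of total detected families. Any regression should treat families as its units too.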